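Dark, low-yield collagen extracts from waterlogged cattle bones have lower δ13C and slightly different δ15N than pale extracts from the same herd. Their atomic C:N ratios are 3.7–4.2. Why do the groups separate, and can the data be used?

The dark extracts are most likely contaminated with humic substances from the burial environment. These are brown, rich in carbon and usually around −25 to −29‰ in C3 settings, so they raise C:N and lower δ13C, especially when little collagen survives. They contain little nitrogen, so δ15N moves much less. That small shift may also reflect collagen degradation, with selective amino acid loss or microbial residues. Residual lipid is a less likely contributor and would not explain the colour.

I would not use these δ13C values for dietary interpretation, since all fall outside the accepted C:N range of 2.9–3.6 and the bias could reach 1‰ or more. The δ15N values may be roughly right, but report them as failing quality control and leave them out of herd means. Use the pale extracts if they pass, with yields above about 1%, and ideally over 30% carbon and 11% nitrogen.

The quickest check is to plot both isotopes against C:N for all the extracts. A steady fall in δ13C as C:N rises points to added carbon, while very low carbon and nitrogen contents suggest degraded collagen or leftover salts and mineral. Avoid using that trend to correct individual values, because the contaminant varies between bones.

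To rescue them, start again from dense cortical bone. Demineralise small chunks in cold 0.5 M HCl, rinse, then treat with 0.1 M NaOH for 30 minutes at a time until the solution stays clear. Rinse, acidify briefly, rinse again, gelatinise at pH 3 and about 70 °C, then filter and freeze-dry. Alkali costs yield, so begin with about 1 g and use 0.025 M for fragile pieces. Ultrafiltration alone does not reliably remove humics.

Try five dark samples first, with two pale ones as controls. If C:N drops and δ13C approaches the pale group, process the rest. Otherwise, try tooth dentine, allowing for its earlier formation, or reserve single amino acid analysis for the essential specimens.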